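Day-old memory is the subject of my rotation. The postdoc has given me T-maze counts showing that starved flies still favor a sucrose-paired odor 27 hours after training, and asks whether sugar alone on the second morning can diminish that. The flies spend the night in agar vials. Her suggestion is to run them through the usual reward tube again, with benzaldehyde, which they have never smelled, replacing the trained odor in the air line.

Two parts of that suggestion could each hide the effect. Sugar in a maze tube leaves the preference standing, and pairing it with a new odor protects the memory even in a vial. I might wrongly decide that day-old memories are resistant.

So I am dropping the benzaldehyde and using copies of the overnight agar vials, lined with dried sucrose paper. At 24 hours the flies go in for five minutes, beside siblings on uncoated paper. They then rest without sugar until testing at 27 hours.

I will divide the excess of flies on the rewarded side by the total, average each reciprocal pair, and collect ten pairs or more per group. The siblings must still remember. To exclude fullness, I will check that a five-minute ordinary meal, or sucrose three hours before training, leaves performance alone.

Why housing vials work is unsettled, and the evidence is thin beyond this timescale. A three-hour exposure group will check my setup. Any decline goes into my report as lowered expression of the memory.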